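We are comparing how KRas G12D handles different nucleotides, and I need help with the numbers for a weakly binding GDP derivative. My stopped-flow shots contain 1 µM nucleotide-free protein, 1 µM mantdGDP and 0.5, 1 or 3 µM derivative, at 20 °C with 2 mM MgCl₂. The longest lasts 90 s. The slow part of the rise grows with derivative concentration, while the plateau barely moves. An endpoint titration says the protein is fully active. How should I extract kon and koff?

Your most important next shot is 90 s of this batch with mantdGDP and no derivative. Roughly a quarter of nucleotide-free KRas can appear unable to bind until it slowly converts, and your titration would count that portion as active. Calling its signal derivative release could raise kon by somewhat under twofold. That bias is calculated rather than measured, and the state itself is inferred, so let your control decide.

Fit the control by numerical integration of one-step binding. If it rises beyond the expected equimolar tail, use all three reactions below. Otherwise drop the first.

N ⇌ R (ka forward, kb back)
R + probe ⇌ R·probe
R + derivative ⇌ R·derivative

Start with the fraction f = ka/(ka + kb) as competent R and the remainder as non-binding N. Seed f at 0.75 and both on-rates at 5 µM⁻¹ s⁻¹, then let them vary. Hold the probe's off-rate at 10⁻⁴ s⁻¹.

Fit all four traces simultaneously to offset + scale × [R·probe], and check each one's residuals. If conversion and replacement share a timescale, confirm koff by preloading the derivative and chasing with saturating mantdGDP.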